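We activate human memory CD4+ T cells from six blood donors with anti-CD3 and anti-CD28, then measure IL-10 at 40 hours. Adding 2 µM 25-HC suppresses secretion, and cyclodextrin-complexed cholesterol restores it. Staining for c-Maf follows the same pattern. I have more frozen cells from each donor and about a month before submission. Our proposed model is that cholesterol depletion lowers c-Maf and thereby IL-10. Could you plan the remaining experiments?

First find out whether the biosynthesis genes are still repressed in the wells receiving both sterols. Your model assumes that they are, but in activated CD4+ cells soluble cholesterol can restore SREBP-2 target transcripts along with IL-10. The mechanism is unknown, so check with your own formulation and timing.

1. Split each donor's cells among vehicle, 25-HC, cholesterol and 25-HC plus cholesterol. Assay LDLR, HMGCS1, FDFT1 and DHCR7 by qPCR, and IL-10 in the matching supernatants. Take ΔCt = Ct(target) − Ct(reference), convert it to 2^(−ΔCt), and divide by the donor's own vehicle result.

2. Let the combined treatment decide your claim. Restored IL-10 with persistently low transcripts points to bypass. Recovery of both leaves three explanations open: cholesterol was supplied, synthesis restarted, or 25-HC was neutralised. You should then say that cholesterol counteracted 25-HC and that IL-10 followed pathway expression.

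3. Inhibit the pathway another way, using atorvastatin doses around 5 µM with and without 250 µM mevalonate. Suppression that mevalonate reverses supports a need for pathway activity. Mevalonate may fail against 25-HC, which also represses later enzymes, so such a failure would not exclude intermediates.

4. Probe the branches. See whether prenyltransferase inhibitors reproduce the statin effect, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol overcomes it. For IL-10, expect these tests to be negative.

5. Quantify cellular cholesterol, including after 25-HC, before using the word depletion. Statin can reduce IL-10 with no detectable fall in total cholesterol, although the evidence is thin and totals can conceal changes in individual membranes.

In the manuscript, present c-Maf as a candidate mediator, since parallel recovery does not establish causation. Leave room for a contribution from lipid supply, because delipidated serum can also reduce IL-10. Any claim about flux must remain a hypothesis until you have measured synthesis by isotope tracing.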